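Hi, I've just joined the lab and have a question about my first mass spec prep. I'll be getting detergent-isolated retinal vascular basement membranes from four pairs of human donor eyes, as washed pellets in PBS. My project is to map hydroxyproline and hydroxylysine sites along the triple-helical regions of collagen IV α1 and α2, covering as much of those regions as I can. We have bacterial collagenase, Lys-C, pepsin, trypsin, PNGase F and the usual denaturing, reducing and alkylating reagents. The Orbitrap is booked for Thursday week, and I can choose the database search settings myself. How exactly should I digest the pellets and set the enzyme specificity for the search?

A standard tryptic workflow assumes a protein that can be unfolded and dissolved, with cleavable lysines and arginines at convenient intervals. Adult basement membrane collagen IV meets these conditions poorly. It is a cross-linked, insoluble network, and its triple helix resists proteolysis until melted.

Bacterial collagenase would dissolve the pellet, but it does so by cutting the Gly-X-Y repeats into fragments mostly too short to place in the sequence. That suits recovery of NC1 domains and destroys the regions wanted here. Cold pepsin instead cuts at nonhelical interruptions and releases long helical segments, which can then be reduced and melted. Keeping the whole digest avoids discarding small fragments or resistant material.

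Cleavage spacing is the next difficulty. Many helical lysines in collagen IV are hydroxylated and glycosylated, which blocks trypsin and Lys-C, while arginines are sparse. Some tryptic peptides therefore risk being too long to identify, particularly those carrying the desired sites. Pepsin can cut these once they are unfolded, so treating half of the tryptic digest again should add complementary coverage. PNGase F offers little, because it leaves hydroxylysine sugars intact.

The search must reflect this chemistry. Strict tryptic specificity would miss peptides with pepsin-generated ends, and omitting the sugars would miss much of the hydroxylysine. A database restricted to basement membrane proteins and contaminants keeps the broader search manageable, provided that many modifications per peptide are allowed.

Digest overnight with pepsin (1:20, 0.5 M acetic acid, 4 °C). Dry everything, reduce at 80 °C in guanidine, alkylate, and dilute below 1 M at pH 8. Digest with Lys-C, then trypsin overnight (each 1:50, 37 °C). Redigest half with pepsin (pH 2, one hour). Search that half nonspecifically and the other semitryptically with four missed cleavages, allowing hydroxyproline, hydroxylysine and its galactosyl and glucosylgalactosyl forms. Substantial but incomplete coverage is likely.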